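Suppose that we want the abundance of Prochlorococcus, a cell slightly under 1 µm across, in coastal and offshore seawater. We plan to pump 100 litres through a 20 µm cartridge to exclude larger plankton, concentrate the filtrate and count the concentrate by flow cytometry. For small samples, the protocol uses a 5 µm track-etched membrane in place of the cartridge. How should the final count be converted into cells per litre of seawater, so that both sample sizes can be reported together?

The two routes use different kinds of prefilter, so their recoveries need not be equal. If volume V contains C cells per litre and the whole process recovers a fraction R, the final count is N = RCV. Hence C = N/(RV), and the obvious estimate, N/V, is right only when R is near one.

The rating cannot supply R. For cultured Synechococcus, a 5 µm track-etched membrane gives nearly full recovery, yet spun-bonded and pleated 20 µm cartridges give only a half to two thirds, probably by trapping cells within their fibres. A 35 µm pleated polypropylene cartridge can give about 0.9. Those values may not transfer to Prochlorococcus in dilute seawater, so R has to be measured.

Count the starting seawater by flow cytometry to obtain C. Pump the full 100 litres through the whole apparatus at working flow, count N, and calculate R = N/(CV). Do this two or three times, alongside the membrane route. A clearly lower R calls for trying a coarser grade or another product and recounting.

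We therefore start with the 35 µm pleated cartridge, and adopt it if its R is about the membrane's.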